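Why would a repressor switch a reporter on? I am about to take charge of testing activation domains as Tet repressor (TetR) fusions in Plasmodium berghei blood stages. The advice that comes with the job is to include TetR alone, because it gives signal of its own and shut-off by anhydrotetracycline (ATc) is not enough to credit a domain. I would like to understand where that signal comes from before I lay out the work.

The effect itself is clear. In P. berghei blood stages, TetR alone can give about as much signal as a fusion that ATc shuts off, even a fusion that works in Toxoplasma gondii. It is not operator-independent leak from the promoter. TetR sitting on the operators probably drives it, but that has not been tested directly and the mechanism is unknown.

I do not need the mechanism to design the experiment. ATc pulls the whole fusion off the DNA, so repression cannot tell me which part was responsible. Some fusions do exceed TetR alone, and comparing them with it is informative whatever the cause.

Most of my care should go into matching that control. I will use the arrangement in which the baseline is established, with single-copy cassettes at p230p, eef1αa driving the TetR proteins, and mCherry behind seven tet operators and a minimal calmodulin promoter. I will clone the lines by limiting dilution and include wild-type, no-operator and constitutive reporter controls.

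Infected mice will get 0.2 mg/ml ATc in light-protected 5% sucrose water for 36 hours, with another group left untreated. I will culture their parasites for 14 to 24 hours with or without 1 μg/ml ATc, respectively. Then I will purify schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes and collect 10,000 events by flow cytometry. After gating schizonts on Hoechst, I will compare the mean fluorescence of each untreated fusion with untreated TetR alone across three independent experiments.

A fusion that ties with the control could be less abundant and still carry an active domain, so I will call that domain unproven. The TetR-only line goes into my first round of transfections, and I will credit only the domains whose fusions significantly exceed it.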